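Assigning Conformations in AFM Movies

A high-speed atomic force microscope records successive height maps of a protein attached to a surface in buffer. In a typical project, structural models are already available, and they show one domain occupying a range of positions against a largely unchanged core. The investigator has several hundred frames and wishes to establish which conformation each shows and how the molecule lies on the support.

Most people first simulate a static image of each model and keep the best correlation. However, the molecule moves between scan lines, which frays its outline. Because every pixel counts equally, the fit may sacrifice the informative domain to accommodate those edges, exaggerating tilt and conformational variety. Knowing the tip and restricting tilt do not prevent this. The remedy is to include the motion in simulated training images.

1. Run molecular dynamics from points along the transition. Cluster the snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them. Retain thousands of snapshots.

2. Render clean images at the experimental pixel size, varying position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

3. Render a distorted partner one line at a time. This is the essential step. For every line, draw a new Gaussian displacement from the initial pose, with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm of white noise.

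4. Tune the jitter to span the observed raggedness. Be generous, since the network tolerates milder distortion than it learned but often fails on much stronger distortion.

5. Train a vision transformer with a classifier and denoising decoder on min–max-scaled images. Minimize classification cross-entropy plus 100 × mean squared error against the clean image. Allow at least a million images and a few GPU-days.

6. Zero the background of real frames, then center, crop, scale and classify them. Only afterward, fit the assigned state's central structure to the denoised image for orientation.

7. Test on distorted images from held-out trajectories, merging confused states.

Support for this procedure comes mostly from simulation, so check that real frames give preserved shapes, attention on the moving domain, plausible tilts and independently supported populations. Static templates may suffice for immobile molecules or coarse distinctions.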